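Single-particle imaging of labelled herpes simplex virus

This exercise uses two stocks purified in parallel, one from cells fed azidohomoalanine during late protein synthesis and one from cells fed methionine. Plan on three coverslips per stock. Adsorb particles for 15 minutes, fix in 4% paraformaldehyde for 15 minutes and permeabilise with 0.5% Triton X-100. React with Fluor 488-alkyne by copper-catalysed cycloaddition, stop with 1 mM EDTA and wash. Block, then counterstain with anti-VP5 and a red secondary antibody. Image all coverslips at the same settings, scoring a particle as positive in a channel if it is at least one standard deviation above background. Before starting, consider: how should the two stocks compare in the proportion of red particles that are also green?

Start with how much label one particle can carry. A capsid has about 955 copies of VP5, each with a few dozen methionines, and the tegument and envelope bring the virion's total to roughly 100,000. These proteins are largely made late, during the feeding. Even if only 5% of positions carry azidohomoalanine and a tenth of those react, that gives about 500 dyes in one spot, whereas a few tens are readily detectable. Triton gives the small reagents access, and dye at typical micromolar concentrations vastly exceeds the azides on a coverslip, so it will not run out.

The competing signal is dye that sticks to protein or reacts with cysteine thiols, which could turn methionine particles green too. To erase the difference, it would need to leave tens of dyes on most particles after washing. Copper-catalysed reaction with azides is orders of magnitude faster than the side reactions of a terminal alkyne, and dyes of this type are water-soluble and wash out well. I would expect roughly a few stray dyes per particle, and the methionine stock measures this directly.

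The threshold deserves a thought because one standard deviation is permissive. If it describes the scatter of particle-sized background measurements, about 16% of blank spots will pass by chance. If you compare a spot's average with the scatter of individual pixels, far fewer will. That can raise the control's score, but cannot bring it near that of a stock carrying hundreds of dyes per particle.

You should find that most red particles in the azidohomoalanine stock are also green, plausibly 90% or more. The methionine stock should give only a small minority, roughly a few percent up to the mid-teens depending on how background is defined, and those spots should be faint and close to the cutoff.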